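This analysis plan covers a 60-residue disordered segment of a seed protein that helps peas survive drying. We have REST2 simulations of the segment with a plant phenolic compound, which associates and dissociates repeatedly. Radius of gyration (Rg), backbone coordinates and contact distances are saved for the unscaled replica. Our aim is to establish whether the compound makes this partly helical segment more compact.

The control will be a separate protein-only simulation with matching force field, box, ladder and comparable duration. Compound-free frames cannot replace it, because even apparently converged runs can leave them roughly 1 Å too expanded, accounting for all apparent shrinkage. This offset may vary between systems, so we will measure ours.

We will report Rg(bound) − Rg(control), with blocking errors combined in quadrature, defining binding as heavy-atom contact within 6 Å. We will also compare joint distributions of Rg and helical content, since compact helical conformations can become more common at constant mean size.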